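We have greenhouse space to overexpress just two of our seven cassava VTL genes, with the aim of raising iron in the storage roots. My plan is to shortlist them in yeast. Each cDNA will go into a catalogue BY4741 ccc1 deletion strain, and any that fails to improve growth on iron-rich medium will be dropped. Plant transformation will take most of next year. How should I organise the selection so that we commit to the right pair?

Run the shortlist in DY150 Δccc1, because dropping genes on a BY4741 negative could discard the ones you want. Medicago VTL4 and VTL8 partially rescue high-iron growth in DY150, which derives from W303, and show no rescue in BY4741. Cassava VTLs may or may not share that behaviour, but obtaining a strain costs little beside a year of plant work.

Begin by putting all seven cDNAs into pYES2. Transform the DY150 mutant with each, and separately with empty vector, Arabidopsis VIT1 and, if you can get it, VTL4 or VTL8. Include wild-type DY150 carrying empty vector. The Medicago control shows whether your screen can detect a VTL, which VIT1 cannot guarantee.

Bring cultures from independent transformants to the same density. Spot fivefold dilutions on uracil-free synthetic galactose agar, with and without 5 mM FeSO4. Everything should grow without added iron, and any failure there calls for routine troubleshooting first.

Then sort the genes by comparison with the empty-vector mutant. Keep every one that reproducibly grows better on iron. Demanding wild-type growth would eliminate even VTL4 and VTL8. Where a candidate fails while the known VTL rescues, check its expression and localisation before moving it down the list.

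If some screening does get done in the catalogue strain, controlled positives can go straight onto the shortlist. Negatives stay undecided until you have run them, with the controls, in both backgrounds side by side on an FeSO4 series from zero to beyond 5 mM. Rescue confined to DY150 points to the background, and that gene stays in. Reproducible BY4741 rescue also counts at any dose that holds back the empty-vector mutant more than wild type.

Give the two greenhouse places to genes that rescue, using what you know of their biology in cassava to choose among them.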